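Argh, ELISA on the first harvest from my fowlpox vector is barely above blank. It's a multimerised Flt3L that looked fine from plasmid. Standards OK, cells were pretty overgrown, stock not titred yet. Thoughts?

My best bet is that too few cells were infected. With an untitred stock and overgrown cells, your MOI could have been tiny, so I'd titre and repeat before changing the construct.

1. Too little virus is likeliest. Titre on primary chick embryo fibroblasts, allowing five to seven days because fowlpox plaques slowly. Meanwhile, try stock at 1:10, 1:100 and 1:1,000, adsorbing for one to two hours in a small volume. Signal rising with dose points to this cause. Once titred, start at an MOI of 3 to 5, or amplify at about 0.1 if the stock is weak. Much of the virus stays cell-associated, so make stocks from the cells too.
2. Overgrown cells probably contributed, as they express poorly. Infect at 70 to 80% confluence with fresh medium.
3. The harvest may have been early or dilute. Fowlpox is slower than MVA, so sample at 24, 48 and 72 hours, using about 1.5 mL per well of a six-well plate.
4. The recombinant could be wrong or mixed with parental virus. Check today that the map shows a poxvirus promoter, since CMV won't work in a cytoplasmic virus, and look for early termination signals within the gene. PCR across the insertion site, and plaque-purify again if there's a parental band.

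For the repeat, keep both cells and medium, and run your old plasmid supernatant on the same ELISA, since good standards don't prove it detects your multimer. Test samples neat and at 1:10.

Little cytopathic effect in avian cells and no protein anywhere suggests poor infection. Protein in the lysate alone indicates a secretion problem, so try a lower MOI and earlier harvest. Good infection with no protein in either means it's time to sequence the cassette and go back to another plaque or an earlier passage. Transfection can keep you supplied in the meantime.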